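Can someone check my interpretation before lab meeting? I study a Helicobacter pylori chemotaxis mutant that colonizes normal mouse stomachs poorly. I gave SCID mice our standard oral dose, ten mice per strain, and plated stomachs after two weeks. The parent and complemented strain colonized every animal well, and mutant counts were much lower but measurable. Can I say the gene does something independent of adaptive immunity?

Yes, you can. The time to worry about carrying a standard dose into SCID mice is when the mutant comes out level with its parent. A permissive host can allow a weak strain to catch up, so an apparent rescue needs checking at lower doses before anyone credits immune evasion.

Your mutant stayed well below its parent in the SCID animals. The dose has therefore left the defect visible, and you need no dose series to show that it persists.

Go ahead with the ordinary analysis. Take log10 of each stomach count, subtract the mutant mean from the parent mean, and give that difference with its confidence interval. Plot the complemented group alongside them, since its recovery ties the defect to your gene.

Your slide can say, "The gene promotes gastric colonization in the absence of adaptive immunity." Leave open whether it also helps against adaptive responses. If someone asks how much those responses contribute, that takes both hosts at the same dose and a test of the strain-by-host interaction.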